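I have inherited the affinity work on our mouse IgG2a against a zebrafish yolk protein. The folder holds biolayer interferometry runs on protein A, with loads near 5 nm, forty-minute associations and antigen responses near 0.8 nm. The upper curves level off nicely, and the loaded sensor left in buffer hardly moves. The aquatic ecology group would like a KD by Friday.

What does that quiet buffer sensor actually tell me? It shows that unoccupied antibody stays put. Certain antibodies come off protein A faster with antigen attached, so my level stretches could be yolk protein arriving while complexes depart. Losing just a tenth of this load would erase 0.5 nm, more than half my response, and subtraction would restore none of it.

I need to see what follows the plateau. I will load three sensors equally and leave them for two hours in the highest yolk protein concentration, an irrelevant protein and buffer. A fourth, carrying an irrelevant antibody, goes into yolk protein to check for nonspecific effects.

Then I will read the unsubtracted curves. If only the matching pair declines more steeply than buffer, antigen is driving antibody off. Crossing beneath the buffer trace would be persuasive, although release can happen without a crossing.

In that event, Friday's KD must come from antibody attached covalently to amine-reactive sensors. I will use the inherited runs only if covalent attachment reproduces their shapes and constants.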